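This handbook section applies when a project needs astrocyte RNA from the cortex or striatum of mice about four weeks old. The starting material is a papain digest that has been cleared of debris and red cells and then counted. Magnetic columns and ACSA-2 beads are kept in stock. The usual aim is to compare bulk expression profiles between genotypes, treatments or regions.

**Remove O4-positive cells before adding any ACSA-2 beads.** Direct selection can leave a product that is one-third oligodendrocyte lineage and only about 60% astrocytes. The likely reason is that some oligodendroglia share the target antigen, ATP1B2, so further columns help little. With prior depletion, plan on about 85% astrocytes and 6% O4-positive cells.

These amounts cover ten million cells at most and should be checked against current datasheets. Work in cold PBS containing 0.5% BSA, incubate at 2–8°C, and centrifuge for 10 minutes at 300 × g.

1. Start with about five animals per regional replicate, because yields are small. Striatum may still require an ultra-low-input library.
2. Apply Fc block for 10 minutes to limit nonspecific binding.
3. Give anti-O4 beads 15 minutes at the recommended dose. Wash, centrifuge and take up in 500 µL. Myelin removal beads may miss cells with little myelin, so do not assume they can substitute.
4. Apply to a rinsed MS column in the magnet and follow with three 500 µL washes. **Collect everything that runs through**, since the astrocytes are still unlabelled.
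5. Centrifuge, then incubate for 15 minutes with 10 µL ACSA-2 beads in a final 100 µL. Wash, centrifuge and take up in 500 µL. Labelling only now keeps astrocytes off the depletion column.
6. Apply to a new column, wash as above and elute away from the magnet with 1 mL. Repeat on another column to clear unlabelled stragglers.
7. Set aside a sample for ACSA-2, O4 and viability staining, then pellet and lyse the rest. Check every region and group, because uneven contamination resembles differential expression. If O4-positive cells substantially exceed 5–10% of live singlets, adjust the bead dose or deplete twice.

The expected purities are not well replicated. For each new age or region, sort half a suspension each way and compare purity and recovery. Omit depletion if O4-positive cells are already scarce or double-positive cells are your subject.

High astrocyte marker counts do not prove purity. Regard myelin and microglial hits as possible carry-over until localized by in situ hybridization, since depletion is incomplete and does not target microglia.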